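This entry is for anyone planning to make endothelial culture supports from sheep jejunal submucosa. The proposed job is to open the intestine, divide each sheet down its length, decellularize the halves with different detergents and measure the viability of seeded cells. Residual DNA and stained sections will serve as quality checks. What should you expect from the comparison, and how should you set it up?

In decellularized pig jejunum, human umbilical vein endothelial cells can survive much better on smooth submucosa than on the adjacent wrinkled region, for unknown reasons. In sheep, treat this as a risk to check.

1. Photograph each sheet and record every piece's position and texture. DNA and histology cannot replace this record, since both pig regions can pass those checks.
2. Give both detergents pieces from each side, or each visible region, randomizing within animal and position. One detergent per half would make detergent inseparable from side, however many sheep you used.
3. Follow the cells for a week, because a day-1 ranking can reverse.
4. Compare detergents within position. Do not discard wrinkled pieces or borrow a correction from pigs, as sheep may behave differently.
5. Repeat older comparisons in which detergent coincided with side, because reanalysis cannot untangle them.
6. Before pooling regions, process each from about three sheep with one protocol, seed your cells and read day-7 viability. Pool only if the gap is clearly small beside your detergent effect.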